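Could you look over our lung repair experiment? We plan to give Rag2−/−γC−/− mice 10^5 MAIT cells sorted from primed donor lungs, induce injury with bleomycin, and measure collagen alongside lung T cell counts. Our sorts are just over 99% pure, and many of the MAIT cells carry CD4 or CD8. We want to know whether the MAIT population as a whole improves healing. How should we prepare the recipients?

Rare conventional T cells can reach roughly a tenth of your graft within a fortnight. Remove them with intraperitoneal anti-CD4 and anti-CD8, 0.1 mg apiece, on days 2 and 5 after transfer. Stop there, and induce injury no earlier than day 14.

Although your MAIT cells carry these targets, expect the expanded graft to keep approximately its usual frequency and all three subsets. Support for this is narrow, so compare subset counts in treated and untreated recipients first. Add mice receiving antibodies without cells to check for effects on collagen.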